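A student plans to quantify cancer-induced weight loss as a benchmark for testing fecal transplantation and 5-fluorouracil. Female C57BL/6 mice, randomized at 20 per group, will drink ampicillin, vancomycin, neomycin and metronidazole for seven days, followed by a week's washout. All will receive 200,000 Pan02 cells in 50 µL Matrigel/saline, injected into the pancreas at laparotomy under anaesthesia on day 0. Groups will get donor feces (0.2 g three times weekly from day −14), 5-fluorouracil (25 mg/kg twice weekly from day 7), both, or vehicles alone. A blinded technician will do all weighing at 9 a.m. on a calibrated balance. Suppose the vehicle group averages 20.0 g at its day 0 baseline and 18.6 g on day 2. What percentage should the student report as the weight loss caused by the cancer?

Let's follow a vehicle mouse. On day 0 she is anaesthetised, cools down, and has her abdomen opened and her pancreas injected. She wakes sore, eats and drinks less for a night or two, and draws on glycogen and fat while her gut empties. On day 2 we find her 1.4 g lighter, which is 7% of baseline and an ordinary loss after laparotomy.

Now let's follow the cells. They have been detached, held in suspension and placed in a gel with no blood supply. At 200,000 cells, they weigh roughly a milligram or less and have had time for a couple of divisions at most. To explain the loss, that speck would need to drive wasting that normally takes weeks of tumour growth. We are weighing a mouse recovering from surgery, and because every group received both surgery and cells, no comparison separates the two.

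The student should therefore report no percentage as caused by cancer. The 7% is early postoperative weight loss, with a cancer contribution probably near zero. For a real benchmark, we add sham mice given the same antibiotics, laparotomy, cell-free Matrigel/saline, analgesia and vehicles, then compare weights over the following weeks, subtracting tumour mass and any ascites at the endpoint.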